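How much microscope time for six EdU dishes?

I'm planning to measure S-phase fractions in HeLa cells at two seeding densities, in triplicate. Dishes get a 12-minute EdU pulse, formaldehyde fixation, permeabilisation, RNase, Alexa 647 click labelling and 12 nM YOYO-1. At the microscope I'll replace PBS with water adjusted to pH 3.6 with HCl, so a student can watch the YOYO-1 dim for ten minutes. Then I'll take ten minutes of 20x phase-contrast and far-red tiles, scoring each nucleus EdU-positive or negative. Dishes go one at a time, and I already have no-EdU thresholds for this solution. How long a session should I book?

Your fixed time is twenty minutes per dish, so two hours for six, before handling. The booking would only grow much beyond that if the acid step spoiled the readout and forced you to image everything separately beforehand.

The first thing to consider is whether whatever dims the YOYO-1 also takes away the EdU signal. YOYO-1 is bound noncovalently and its brightness depends on how it sits in DNA. Alexa 647 is attached through a covalent triazole and is largely insensitive to pH, so there is little reason for it to follow. A modest brightness change would hardly affect a positive-or-negative call, and your no-EdU thresholds already come from this solution. A twelve-minute pulse normally labels HeLa replication well enough for that.

Nor would I worry about losing the DNA itself. At pH 3.6 you have roughly a quarter of a millimolar HCl, far below what is used to denature DNA for BrdU staining, and twenty minutes at room temperature should cause negligible depurination. Illuminated YOYO-1 can nick DNA, but that is confined to the watched area, where the chromatin is crosslinked in place. The fixed, permeabilised cells won't burst in water, either.

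Fading would matter if YOYO-1 supplied your total nuclear count, because negative nuclei could disappear from the denominator. You have phase contrast for that, and HeLa nuclei are generally easy to pick out at 20x in a monolayer. Finally, a queue could have left the last dishes soaking much longer than the first and confounded the density comparison. Since you exchange the liquid at the microscope, each dish is tiled between ten and twenty minutes after exposure while the others wait in PBS.

Allow about five minutes per dish for swapping, exchanging liquid and focusing, plus fifteen for startup and fifteen for saving and clearing up. That comes to three hours, which is what I'd book, with the protocol as written. I'm fairly confident it will be enough, with the scoring done afterwards from saved tiles.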